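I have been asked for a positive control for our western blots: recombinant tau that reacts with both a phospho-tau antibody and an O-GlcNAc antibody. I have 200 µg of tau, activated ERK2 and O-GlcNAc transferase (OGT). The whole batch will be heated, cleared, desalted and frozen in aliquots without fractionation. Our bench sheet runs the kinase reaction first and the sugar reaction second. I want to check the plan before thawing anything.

When would that order hurt me? It matters when I intend to raise sugar occupancy by collecting the best fractions from a C8 column. That separation works on unphosphorylated tau but gives no detectable enrichment after phosphorylation, probably because the many phosphoforms hide a small retention shift. For such a preparation I would glycosylate and enrich before adding kinase.

This batch is used whole, so there is no separation to protect. Its occupancy will be whatever OGT delivers, and heavy prior phosphorylation helps that modestly, by something like 40%. The bench sheet stands.

I will treat 100 µM tau with ERK2 and Mg-ATP for five hours at 37°C, then heat, spin, desalt and lyophilize. Next I will redissolve it near 0.8 mM with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6, tightly sealed, for three days at 31°C. MALDI-TOF after each stage will give the average counts: the first mass gain divided by 80 Da for phosphate, and the second divided by 203 Da for sugar.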